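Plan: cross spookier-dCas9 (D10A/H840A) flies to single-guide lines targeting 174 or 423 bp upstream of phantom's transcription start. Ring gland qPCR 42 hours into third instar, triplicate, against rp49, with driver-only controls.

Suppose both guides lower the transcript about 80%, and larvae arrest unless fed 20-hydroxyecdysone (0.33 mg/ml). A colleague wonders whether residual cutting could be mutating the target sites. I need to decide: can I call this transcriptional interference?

Cas9 cuts DNA with two nuclease domains, one for each strand. D10A disables RuvC and H840A disables HNH, leaving a protein that binds its target without cleaving it. Bound near a promoter, it can obstruct transcription factors or the transcription machinery.

For mutation to explain an 80% drop, this doubly inactivated enzyme would have to alter most copies of the locus in the polyploid prothoracic gland. The resulting small indels would also have to cripple expression at each of two noncoding sites about 250 bp apart. That combination is implausible, so sequencing the sites is not needed to make the call.

Yes, this can be called transcriptional interference. Agreement between two independent guides, measured against driver-only controls, argues against an off-target effect or an effect of dCas9 alone. Rescue by 20-hydroxyecdysone shows that the arrest reflects hormone deficiency, as expected from losing an ecdysone biosynthetic enzyme. Report it as prothoracic gland CRISPR interference that lowers phantom mRNA by about 80% and causes a hormone-rescuable larval arrest.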